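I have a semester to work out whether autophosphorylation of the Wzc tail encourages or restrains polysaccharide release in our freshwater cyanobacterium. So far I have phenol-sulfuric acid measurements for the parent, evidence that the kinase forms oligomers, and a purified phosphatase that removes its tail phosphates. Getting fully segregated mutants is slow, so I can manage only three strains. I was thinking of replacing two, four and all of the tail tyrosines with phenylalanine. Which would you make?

I would leave those tyrosines alone. Their hydroxyls can link neighboring subunits, and losing them may imitate phosphorylation, making your whole series read backward.

Spend your three strains on a kinase whose Walker A lysine becomes alanine, a phosphatase knockout, and both changes together. Measure released sugar and blot for kinase and phosphotyrosine. Output rising with the inactive kinase and falling with the knockout indicates that phosphorylation restrains release, while the converse indicates encouragement. Expect the combination to resemble the inactive kinase if the phosphatase reverses its work. Other kinase targets could still contribute.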